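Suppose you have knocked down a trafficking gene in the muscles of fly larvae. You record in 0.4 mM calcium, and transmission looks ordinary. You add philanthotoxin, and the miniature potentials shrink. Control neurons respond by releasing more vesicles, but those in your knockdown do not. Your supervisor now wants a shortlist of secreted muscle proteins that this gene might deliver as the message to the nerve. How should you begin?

Begin by asking whether any message is missing. A nerve can receive the signal for homeostatic potentiation yet be unable to act on it in low calcium. Even a total failure can disappear at physiological calcium, and even when you have altered only the muscle.

So, before listing proteins, record both genotypes with and without toxin at 1.5 mM, leaving magnesium alone. Use two-electrode voltage clamp, because large potentials sum nonlinearly. Divide mean evoked current by mean miniature current to get quantal content. If miniatures halve, full compensation doubles it.

Does your knockdown now compensate? Then incubate with toxin at 0.3 mM, change to 1.5 mM and record at once, since induction needs only seconds to minutes. Full compensation argues that the message was sent all along. Confirm in a GluRIIA mutant background, where induction happens in the living larva.

In that case your shortlist would chase the wrong problem, and the project becomes why expression needs more calcium. Recovery is documented for just one pathway, and some mutants fail regardless, so you have to look.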